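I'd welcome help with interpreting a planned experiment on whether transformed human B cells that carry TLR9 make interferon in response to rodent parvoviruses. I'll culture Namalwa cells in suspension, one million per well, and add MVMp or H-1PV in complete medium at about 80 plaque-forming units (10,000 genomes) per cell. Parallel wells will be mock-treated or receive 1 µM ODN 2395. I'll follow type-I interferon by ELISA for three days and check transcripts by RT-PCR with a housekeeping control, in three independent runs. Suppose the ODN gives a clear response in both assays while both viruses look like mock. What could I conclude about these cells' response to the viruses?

Let's follow what goes into the well. Complete medium brings serum sialoglycoproteins, which could compete for capsids that attach through sialic acid, and plastic can adsorb some particles. Could the virus simply never get in? Losses would have to be nearly total to defeat 10,000 genomes per cell over three days. These viruses routinely spread in serum-containing cultures and enter many transformed human cells, so complete exclusion is unlikely, although we haven't measured uptake.

The ODN has its own extra properties. Its phosphorothioate backbone resists nucleases and promotes uptake, and it arrives as abundant naked DNA. It shows that the cells can make interferon and that our assays work, but viral DNA may stay hidden inside its capsid. That limits our explanation of a negative result without undermining the observation.

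We can conclude that Namalwa cells mount no detectable type-I interferon response to MVMp or H-1PV at this dose over three days, despite responding to a TLR9 agonist. We cannot say whether the viruses escape sensing or suppress it. Before making either claim, we would confirm internalised capsids or NS1 expression.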